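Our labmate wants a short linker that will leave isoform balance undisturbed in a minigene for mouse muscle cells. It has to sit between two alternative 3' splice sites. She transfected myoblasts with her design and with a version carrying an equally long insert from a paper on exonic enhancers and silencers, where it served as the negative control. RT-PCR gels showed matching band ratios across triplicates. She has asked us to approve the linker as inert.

Approval should wait, because her linker has only been shown to behave like the borrowed insert. A negative control for exonic regulation can harbor an intronic element. If it represses the acceptor nearer the intron, her linker probably does too, and every later construct would inherit that bias. This is the likelier direction, though the evidence is limited and may not carry over to mouse muscle.

She can settle the matter in her own cells:

1. Choose six to nine unrelated sequences of the linker's length. Check these and both existing inserts, with their junctions, against complete families of conserved intronic motifs and exonic regulators.
2. Transfect each in triplicate and express the distal product as a fraction of both products. This matters most, as motif searches miss some active sequences.
3. Set aside, and report, controls whose motif match correctly predicts a shift. Average the others, keeping unexplained outliers in view.
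4. Compare the linker with that average, using the variation among sequences as the yardstick.

If it sits well inside a tight cluster of controls, she has good grounds to use it.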